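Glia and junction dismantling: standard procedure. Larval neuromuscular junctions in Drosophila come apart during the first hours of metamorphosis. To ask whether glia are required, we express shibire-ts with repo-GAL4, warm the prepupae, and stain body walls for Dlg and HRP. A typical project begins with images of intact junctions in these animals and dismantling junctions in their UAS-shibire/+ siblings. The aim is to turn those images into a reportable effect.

A hasty report would assign the whole difference to shibire, when most could come from the driver stock. At 29°C, repo-GAL4 alone can leave roughly half to two-thirds of junctions undismantled at 7 h, while UAS-only animals look almost normal. The evidence is sparse and the cause unknown, so measure your own stock instead of subtracting that figure.

1. **Put driver × background strain in the first round**, beside driver × UAS-shibire and UAS-shibire × background strain. Only this cross reveals the driver's own effect, and a postponed control is easily forgotten. Drop other tissues to make space.

2. **Screen a reserve driver alone early.** Gliotactin-GAL4 also labels junctional glia, but it may have a baseline of its own.

3. **Keep all crosses at 18°C, then transfer white prepupae to 29°C together.** Baselines may depend on temperature.

4. **Examine muscle 4 of segment A3 at 7 h after puparium formation.** Postsynaptic arrest means continuous Dlg around boutons without filopodia. Presynaptic arrest means at least two distinct, linked boutons in HRP. Tally them separately, because UAS-only animals can show some presynaptic arrest.

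5. **Compute excess arrest = experimental proportion − higher control proportion.** Cluster the confidence interval by animal, since its junctions tend to behave alike. This number is not the glial share of dismantling.

6. **Backcross or change drivers if the baseline is high.** Further dissections cannot lift the ceiling on the difference. A baseline close to zero removes the concern.

7. **Confirm with an independent driver that has little effect alone, and inspect developmental landmarks.** Generally delayed animals would also retain junctions.

8. **Image glial processes at 2-5 h in every genotype**, because most withdraw by 5 h. They can linger in arrested driver-only animals too, so persistence proves neither a shibire effect nor engulfment.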